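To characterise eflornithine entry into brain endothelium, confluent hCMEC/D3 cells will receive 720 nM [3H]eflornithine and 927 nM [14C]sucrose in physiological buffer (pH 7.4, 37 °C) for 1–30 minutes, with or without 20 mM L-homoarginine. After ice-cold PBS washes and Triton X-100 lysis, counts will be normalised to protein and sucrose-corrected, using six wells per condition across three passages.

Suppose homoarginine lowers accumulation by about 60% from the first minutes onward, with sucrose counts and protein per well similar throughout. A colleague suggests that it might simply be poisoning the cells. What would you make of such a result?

Poisoning could lower eflornithine counts by detaching cells, making their membranes leaky or running down the gradients that support uptake. To explain this result, it would have to remove more than half of the accumulation within the first few minutes. Detachment on that scale would lower protein per well, while substantial membrane damage should alter the space accessible to sucrose. Neither measure changes. Metabolic injury without leakage is not strictly excluded, but it would usually produce a gap that widens over time, whereas this one is fully present from the start. Homoarginine is also a naturally occurring amino acid, and such brief exposure at buffered pH is unlikely to injure the cells severely.

A related concern is that 20 mM of a cationic solute could have physical effects. It adds roughly 20 to 40 mOsm, depending on the salt form, to a buffer of about 290 mOsm, and its entry may partly depolarise the membrane. The resulting shrinkage would be roughly a tenth at most, and modest depolarisation is unlikely to account for a 60% loss by itself.

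Competition readily explains both the size and the timing. Eflornithine is an ornithine analogue, and homoarginine, a substrate of cationic amino acid carriers, is present in about 28,000-fold excess. It would occupy shared carriers immediately while leaving sucrose and protein unchanged.

The result is best read as inhibition of carrier-mediated eflornithine uptake, and poisoning is unlikely. About 60% of accumulation under these conditions is homoarginine-sensitive, consistent with a cationic amino acid transporter such as system y+. This competitor alone does not identify the particular carrier, and the remaining 40% may reflect diffusion or other transport routes.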